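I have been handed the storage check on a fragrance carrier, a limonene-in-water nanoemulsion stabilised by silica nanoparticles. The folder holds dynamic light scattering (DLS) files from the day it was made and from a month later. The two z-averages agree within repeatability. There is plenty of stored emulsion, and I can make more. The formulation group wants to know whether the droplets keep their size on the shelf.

Limonene dissolves slightly in water, so I must allow for Ostwald ripening. Matching z-averages cannot exclude it. DLS measures all sizes together, and its average can stay put while the distribution spreads. That is known from only a few copolymer-stabilised emulsions, so I need to check it with silica.

Today I can compare the polydispersities in those files. A clear rise would mean broadening.

For a proper answer I need analytical centrifugation, which separates droplets before detecting them. I will run replicates of a new batch, fresh and then weekly, starting at 1% v/v in 2 mm cells and stepping from 500 to 4000 rpm. Diameter is d = √[18ηv/(Δρa)], with aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. Ignoring the dense shell biases absolute sizes, so I will follow relative changes.

Then I will overlay the volume-weighted cumulative curves, compare means and especially standard deviations against replicate scatter, and look for a coarse tail or second population. Meanwhile, I will tell the group that the extent of coarsening is undetermined.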